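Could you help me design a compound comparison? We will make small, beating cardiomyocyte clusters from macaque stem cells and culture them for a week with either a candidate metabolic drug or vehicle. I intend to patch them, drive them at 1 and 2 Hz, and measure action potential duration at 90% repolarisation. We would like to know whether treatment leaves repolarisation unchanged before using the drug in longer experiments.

Add the clusters' own beats to that comparison. In immature human clusters of one background, pacing misses a duration difference between two arrangements of KCNH2 N996I and K897T that is visible during spontaneous activity. A drug in macaque cells is a different case, but that is good reason to check before declaring no effect.

1. Specify spontaneous and paced duration as your two endpoints, and adjust for both tests.
2. Start each perforated-patch recording with no stimulus or holding current. From at least ten stable consecutive beats, obtain duration, cycle length, upstroke velocity and the voltage immediately before the upstroke.
3. Move to about 1 Hz, using 3 ms pulses at 1.2–1.3 times threshold, and repeat the measurements once duration settles.
4. Count the clusters that follow in each group at each rate. Human clusters with slow repolarisation can drop out from about 2 Hz, so watch for this in yours.
5. If treatment slows beating and lengthens spontaneous duration, compare at overlapping cycle lengths.

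Base your decision about the drug on the spontaneous and 1 Hz results together.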